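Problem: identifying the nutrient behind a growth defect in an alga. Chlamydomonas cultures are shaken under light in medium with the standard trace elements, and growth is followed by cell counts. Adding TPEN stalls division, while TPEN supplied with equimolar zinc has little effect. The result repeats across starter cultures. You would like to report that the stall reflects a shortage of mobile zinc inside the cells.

Check copper before making that claim. Shaken, photosynthesizing cultures have plenty of oxygen, which lets TPEN remove even firmly bound Cu(I) by locking it up as Cu(II). Zinc occupies the chelator and dissociates slowly, so it protects the cells' copper along with their zinc. Restored growth fits either explanation.

Split one starter culture into four treatments: vehicle, TPEN, the membrane-permeant Cu(I) chelator PSP-2, and PSP-2 preloaded with equimolar Cu(I). Do not assume that mammalian doses or uptake carry over to a walled alga. Pilot each compound for viability, including the copper complex, and measure copper, zinc, iron and manganese in washed pellets by inductively coupled plasma mass spectrometry.

A stall with PSP-2 that disappears on copper loading implicates copper, without ruling out an additional role for zinc. Normal growth with PSP-2 is informative only if cellular copper actually fell. In that case zinc is more plausible, but TPEN also removes manganese and iron, so confirm with zinc imaging or a transporter mutant. If both forms of PSP-2 stall growth, suspect an effect unrelated to metal removal.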